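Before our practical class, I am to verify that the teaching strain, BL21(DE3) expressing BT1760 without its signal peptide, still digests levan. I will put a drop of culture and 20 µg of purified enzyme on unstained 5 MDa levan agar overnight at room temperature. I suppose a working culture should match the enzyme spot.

My reference is concentrated enzyme, which makes it a misleading visual standard for cells. It gives a clear centre edged with turbidity, while an active culture can give only a broad cloudy halo. Requiring a match could make me reject a good strain.

I will add an empty-vector culture and treat either appearance as promising. Then I will compare melted plugs from the halo, faraway agar and that control by thin-layer chromatography. The strain goes to the class if only its halo shows an oligosaccharide ladder.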